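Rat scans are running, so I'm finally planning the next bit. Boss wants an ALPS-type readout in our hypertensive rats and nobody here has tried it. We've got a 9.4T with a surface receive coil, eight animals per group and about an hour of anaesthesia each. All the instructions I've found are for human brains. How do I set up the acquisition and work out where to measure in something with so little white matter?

I'd run a standard DTI scan and pilot the regions in two or three spare rats first. Rodent ALPS has been published, but placement isn't standardised and the human geometry doesn't transfer directly.

Start with fat-suppressed spin-echo EPI in four segments, TR 3 s, TE 20 to 25 ms, b = 1000 s/mm², 30 directions and five b0 images. Use coronal slices about 0.5 mm thick with 0.15 to 0.2 mm in-plane resolution. Three repetitions take roughly 21 minutes before respiratory gating, leaving time for positioning, shimming, a T2 and reversed phase-encoding b0s. Aim for a b0 SNR above 20 in your regions. If breathing causes ghosting, try single-shot with more repetitions.

Keep anaesthetic dose and time of day consistent, hold temperature at 37°C and log breathing, since anaesthesia affects glymphatic transport. Denoise, correct motion and distortion, and align the tensors to anatomical axes. Check the labels, because scanner z usually runs nose to tail in rats.

On the colour FA map, look beside the lateral ventricles for two tracts running perpendicular to left-right. I'd try the cingulum, which runs rostrocaudally, and the part of the external capsule running dorsoventrally. Avoid the corpus callosum, whose left-right axons would dominate. Place four to eight voxels in each tract's core, bilaterally and blind to group. Divide their mean left-right diffusivity by the mean of dorsoventral diffusivity in the cingulum and rostrocaudal diffusivity in the capsule. Call it ALPS-like, since you can't assume the vessels run left-right there.

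If these are spontaneously hypertensive rats, expect larger ventricles, so leave a voxel's gap from CSF and report ventricular volume, FA and the component diffusivities. Rescan the pilots too, because eight per group only reliably detects differences of about 1.5 standard deviations. If repeatability is poor, or your boss really wants glymphatic transport, use dynamic T1 imaging with cisterna magna gadolinium in a separate, longer session.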